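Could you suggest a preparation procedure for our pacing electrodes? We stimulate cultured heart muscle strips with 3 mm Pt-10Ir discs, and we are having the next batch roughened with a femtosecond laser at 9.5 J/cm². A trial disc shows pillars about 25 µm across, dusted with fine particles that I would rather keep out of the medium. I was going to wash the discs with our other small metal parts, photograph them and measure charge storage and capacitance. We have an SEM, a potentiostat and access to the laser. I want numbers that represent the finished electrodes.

Pillars formed at that fluence carry fragile microstructures, which matters if your usual wash is ultrasonic. A minute of ethanol sonication can remove chunks as large as 5–10 µm. Charge storage and capacitance drop, yet your photographs would still look excellent. Remove the dust with a CO₂-snow jet, which gives comparable stability and generally better performance, though it can take pieces up to 2–4 µm.

1. Clamp each disc and point the nozzle at the laser spot, about 30° to the stage.

2. Prepare at least three discs sprayed after lasing, three sprayed during lasing and three left uncleaned. Simultaneous spraying may perform better at your fluence, but it smooths one side of the pillars and costs roughly a sixth of the fluence. Measure the energy passing through the jet.

3. Photograph the same sites before and after spraying at about 1,000×, 5,000× and 20,000×. Measure lost features, and adopt the gentlest distance and duration that remove the nanoparticles. For simultaneous spraying, compare separate discs.

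4. Run 45 voltammetry cycles in phosphate-buffered saline at 50 mV/s, from −0.6 to 0.8 V against Ag/AgCl.

5. Compare images from before and after cycling. Cleaned discs should change much less than controls. Roughness reconstructed from 0° and 15° SEM pairs is unreliable for texture this deep, so judge the images directly. Gray patches may be dried saline.

6. Rank stable discs by charge storage, ∫|I|dt over one cycle divided by geometric area, and by capacitance per area from a Randles fit to the impedance spectrum. The 1 kHz value discriminates poorly. Uncleaned discs will probably store the most, partly on particles that detach.

Support for this procedure is limited to short saline tests on this alloy, so reimage some discs after a full pacing run in your medium.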